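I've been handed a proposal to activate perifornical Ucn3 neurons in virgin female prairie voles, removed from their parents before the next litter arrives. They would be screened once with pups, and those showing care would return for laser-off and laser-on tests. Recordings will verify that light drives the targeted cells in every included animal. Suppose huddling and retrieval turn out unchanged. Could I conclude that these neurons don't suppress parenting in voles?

Failed activation is the obvious objection to a null result, but the recordings would dispose of it. What bothers me is that the animals qualify for the experiment by doing the thing we hope to prevent. Such an entrance test both selects and trains, and a behaviour already exercised may resist an intervention that would have worked at the outset. The screen and the laser-off test give each vole two such opportunities. I could wrongly announce a species difference that our procedure had created.

In virgin mice, one unstimulated first encounter can establish parenting that Ucn3 stimulation no longer overrides, probably through learning. That rests on few animals, and I can only suspect it in voles. Still, a null would show no more than a lack of detectable suppression in selected, pup-experienced females.

To say more, I'll drop the screen and pilot both orders in pup-naive voles. One set will start unstimulated, and the other will run ON, OFF, ON, each with identically tested fluorophore controls. Tests will be brief, evenly spaced and stopped at any attack, and non-parental animals will stay in the analysis. If voles resemble mice, suppression should appear in the stimulation-first set, mainly during the second ON session. I'll therefore finish all three sessions and examine the group-by-session interaction before interpreting any null.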